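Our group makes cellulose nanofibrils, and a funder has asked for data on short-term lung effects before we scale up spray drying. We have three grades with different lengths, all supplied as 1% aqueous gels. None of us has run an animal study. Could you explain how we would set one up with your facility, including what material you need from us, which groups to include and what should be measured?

I'd start with a single oropharyngeal aspiration in mice, sampled at days 1 and 28. We'd first agree the protocol and obtain ethical approval, which can take months.

- Send roughly 50 mL of each gel, biocide-free, plus its suspending liquid and data on dimensions, surface chemistry and solids. Test endotoxin and microbial contamination early, since either can mimic toxicity.
- Include vehicle, long-fibre (positive) and short-fibre controls, and each grade at about 10, 30 and 80 µg, viscosity permitting, with six mice per group per time point.
- Measure body weight, lavage (lung wash) cell counts, protein, LDH, cytokines and lung histology. Keep one lung unwashed for histology at both times, and rank grades on tissue and counts together. Severe fibre lesions may trap cells and lower counts, though this is uncertain for cellulose.

Send pilot spray-dried powder too, because drying changes what workers inhale. Test its dustiness, and consider an inhalation study if much is respirable.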